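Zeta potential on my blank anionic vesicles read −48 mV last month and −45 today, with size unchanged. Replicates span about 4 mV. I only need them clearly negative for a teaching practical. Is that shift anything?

No, a 3 mV shift is within your replicate spread and is ordinary day-to-day variation for zeta potential. Both readings are strongly negative, well beyond the roughly −30 mV usually taken to indicate good electrostatic stability, and the unchanged size supports that. Go ahead and use them.

Keep the stock in the fridge, without freezing, and have the students dilute it in the same buffer you used, because extra salt will make the reading less negative. Let samples reach the measurement temperature and check the cell for bubbles.

For the handout, I'd give an expected range of about −35 to −55 mV so that nobody thinks a slightly different number means they have failed.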